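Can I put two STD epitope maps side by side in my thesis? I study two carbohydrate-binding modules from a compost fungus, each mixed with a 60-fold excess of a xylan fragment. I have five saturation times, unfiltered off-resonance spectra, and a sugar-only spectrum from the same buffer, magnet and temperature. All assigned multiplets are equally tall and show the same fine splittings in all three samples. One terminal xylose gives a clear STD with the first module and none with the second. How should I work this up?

Yes, you can calculate ordinary percentage maps and compare them.

Whenever a residue responds with one protein and goes silent with its relative, I first ask whether its peaks survived. Exchange on and off a protein can widen the lines of a contacting residue so much that its STD disappears, despite a large excess of sugar. In that event, the broadening itself suggests involvement, and percentages would wrongly favor the remaining peaks.

Your description settles this. The multiplets retain their heights and fine splittings with both modules, in unfiltered data recorded under the same conditions as the free sugar. Severe broadening would have blurred those splittings and lowered the peaks. Your silent xylose is fully observable, so its lack of response is a usable measurement.

Here is the workup.

1. Pick resolved protons covering as many residues as possible, and use identical integration limits for both modules. Do not assign an overlapped peak to a single residue.
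2. At each saturation time, calculate STD = (I_off − I_on)/I_off, using the off-resonance and on-resonance intensities.
3. Fit each responding proton to STD(t) = STD_max × (1 − exp(−k_sat × t)). The product STD_max × k_sat is the initial slope, which is less biased by differences in longitudinal relaxation than a single long saturation time.
4. Within each module's dataset, divide all slopes by the largest and multiply by 100.
5. Draw the two maps with a common color scale. Label the terminal xylose "no contact detected" for the second module, because it stays sharp and gives no STD.

You can then say that this xylose makes a detectable contact with the first module only. Each map has its own 100% reference, so the comparison concerns contact patterns and does not rank affinities. A sentence in your methods noting the unchanged line shapes will show readers why the numbers can be compared.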